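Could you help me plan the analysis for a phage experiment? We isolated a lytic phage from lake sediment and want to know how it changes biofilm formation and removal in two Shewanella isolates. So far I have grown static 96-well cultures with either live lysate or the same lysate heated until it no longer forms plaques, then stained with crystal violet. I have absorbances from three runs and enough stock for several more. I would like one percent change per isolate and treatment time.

Use the remaining stock for runs that include wells given plain medium, and make those wells your denominator. Heated lysate can increase biofilm despite forming no plaques. Dividing by it would then shrink any stimulation, exaggerate removal, and possibly turn a gain into an apparent loss.

1. Seed each well with 200 µL of culture at an OD600 of 0.15, keeping some cell-free blanks.
2. For every isolate and addition time, give separate groups 10 µL of live stock containing about 10^6 PFU (P), identically diluted heated stock (H), or plain medium (U).
3. For formation, dose separate wells at 0, 3, and 6 hours and stain at 24 hours. For removal, dose 24-hour biofilms and stain at intervals over the following day. Always read OD600 first.
4. Subtract blanks and average each group within each independent run. Report 100 × (P − U) / U for live stock and 100 × (H − U) / U for heated stock.
5. Calculate H/U. This is the factor by which a heated baseline divides your fold change, so the two baselines are interchangeable only if it is near one.

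That last check matters because the evidence is narrow and results differ among labs. Your heated stock may be neutral, but your existing plates cannot tell you.

Those plates do show whether heating changes what the stock does. They do not cleanly isolate infection, since live stock may not share the heated stock's background effect. P against U measures the whole preparation, so include purified phage or phage-free lysate if you need to distinguish particles from debris.

Finally, if early dosing raises staining, do not assume infection failed. Attached biomass can rise while planktonic cells decline. Compare the OD600 readings, and use microscopy to look for dead cells and extracellular DNA.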